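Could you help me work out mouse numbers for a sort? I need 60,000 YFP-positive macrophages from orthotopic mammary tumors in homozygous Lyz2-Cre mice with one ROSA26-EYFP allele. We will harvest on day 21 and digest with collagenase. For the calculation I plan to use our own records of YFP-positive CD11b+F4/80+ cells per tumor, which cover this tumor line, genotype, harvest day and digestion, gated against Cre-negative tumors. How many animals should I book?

You can calculate this directly from your records.

Yield estimates go wrong when the labeled fraction is borrowed from another tissue. In one mammary tumor model, this Cre and reporter combination marks nearly every alveolar macrophage but only about half of tumor macrophages and monocytes. In mice that also carry stabilized β-catenin, it marks roughly a fifth of tumor neutrophils, a lower share than in lung. Labs get different results, so the figure to trust is one measured in your own tumors, within a surface-marker gate.

Your records are that measurement. They match the planned sort in population, genotype, endpoint and preparation, so unlabeled cells are already allowed for.

Multiply the typical number of YFP-positive macrophages per tumor by your sorter's usual recovery fraction. Divide 60,000 by the result and round up, adding your normal allowance for small tumors and failed engraftment. On the day, collect live, single CD11b+F4/80+ cells above the Cre-negative YFP threshold. Book that number of mice and run the sort as planned.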